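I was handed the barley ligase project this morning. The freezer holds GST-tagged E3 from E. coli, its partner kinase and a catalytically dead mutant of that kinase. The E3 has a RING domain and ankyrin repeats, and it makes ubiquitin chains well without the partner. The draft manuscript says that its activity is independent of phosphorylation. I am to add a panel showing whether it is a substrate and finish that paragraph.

I should compare the E3 as purified, after phosphatase, and after phosphatase followed by kinase before I keep that sentence. The draft equates no added kinase with no phosphate. But E. coli has Ser/Thr kinases, so the E3 needs no kinase domain to arrive modified. That could explain its activity and leave few sites free for my substrate panel.

I know of little evidence on how common this is. An unmodified intact mass would let me skip the stripping, but we have no spectrum.

First I'll dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, adding salt if solubility demands it, and put some aside untouched. I'll start with two hours at 30°C in lambda phosphatase buffer with 1 mM MnCl₂, increasing the phosphatase until the phospho-signal bottoms out. A tube without phosphatase will go through everything too.

Leftover phosphatase would fight the kinase. Heat or EDTA could wreck the zinc-binding RING, so I'll repurify. My fallback is orthovanadate in every tube, provided the downstream enzymes tolerate it.

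Next, stripped E3 gets live or dead kinase for an hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. I'll blot all the samples, normalize phospho-signal to GST, and assay equal amounts of E3. I must also check that ubiquitinated kinase isn't padding the ladder.

If signal and chains fade and then come back with live kinase, I'll write that phosphorylation probably promotes activity. I need that recovery, because fading alone could be my handling. If chains persist with the phosphate verifiably gone, the sentence stays, limited to this assay. If the signal won't budge, I'll question the antibody or site accessibility. Writing "required" must wait for mass spectrometry and site mutants, and regulation in barley needs its own experiments.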